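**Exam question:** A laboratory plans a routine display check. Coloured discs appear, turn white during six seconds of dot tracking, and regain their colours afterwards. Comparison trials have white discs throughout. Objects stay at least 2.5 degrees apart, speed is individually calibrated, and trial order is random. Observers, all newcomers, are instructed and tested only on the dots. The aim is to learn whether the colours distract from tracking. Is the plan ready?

**Model answer:** Confusion between neighbouring objects is already limited by the spacing.

One event is bracketed by another, as in many dual-task experiments. If the bracketing material must be retained, it can absorb the cost of doing two things, probably because people concentrate on the intervening activity. That is how tracking during a colour-memory delay can seem to suffer no interference.

For this to happen, there must be a second task whose performance can be sacrificed. These observers are never asked to remember the colours, and have no earlier memory instructions to carry over. Tracking is their only job, so a cost has no memory task to move into.

The plan is ready. Run both trial types in random order, collect the tracking answer, and compare each observer's accuracy with and without colours.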